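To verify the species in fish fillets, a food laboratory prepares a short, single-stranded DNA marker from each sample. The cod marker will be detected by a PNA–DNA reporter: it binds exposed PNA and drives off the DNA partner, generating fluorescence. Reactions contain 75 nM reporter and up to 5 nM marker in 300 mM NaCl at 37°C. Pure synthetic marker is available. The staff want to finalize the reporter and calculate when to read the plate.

Make the exposed PNA, called the toehold, ten bases long. All-DNA displacement levels off near six bases and 10⁶ M⁻¹s⁻¹, but displacement from PNA keeps accelerating through ten and only approaches 10⁵ M⁻¹s⁻¹. The likely reasons are that strong PNA–DNA pairs resist exchange and that warmth weakens toehold binding. Each base omitted costs up to about twofold, while gains beyond ten are uncertain.

1. Complete the design. Save length in the duplex if it remains stable, since trimming a few pairs hardly affects speed. Avoid self-complementary or purine-rich PNA, which can fold or aggregate. Use natural D-DNA as the partner, because mirror-image L-DNA is displaced more slowly. Match the marker exactly around the toehold–duplex junction, where mismatches strongly slow DNA inputs.

2. Write the rate law. Each marker molecule consumes one reporter, so marker concentration M follows dM/dt = −kRM. Reporter concentration R is in large excess and nearly constant, giving M = M₀exp(−kRt).

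3. Convert this to signal. Fluorescence tracks marker consumed, so F(t) = F₀ + A[1 − exp(−k_obs·t)], where k_obs = kR.

4. Solve for the wait. Setting the exponential to 0.1 gives t90 ≈ 2.3/(kR). At 75 nM, that is about 5 minutes for an optimistic 10⁵ M⁻¹s⁻¹ and 17 minutes for a cautious 3 × 10⁴. The all-DNA value predicts half a minute, when genuine cod could still look negative. More reporter shortens the wait but raises background.

5. Measure the actual rate. The planning values rest on one family of unstructured sequences, and GC content or attached labels may shift them. Read pure marker every 15–30 seconds for at least an hour. Establish the endpoint independently, for example with an identical mixture annealed to completion and read at 37°C, because slow traces can look finished.

6. Fit the curve and calculate k = k_obs/R. Check that doubling R doubles k_obs, then read routine plates no earlier than the measured t90.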